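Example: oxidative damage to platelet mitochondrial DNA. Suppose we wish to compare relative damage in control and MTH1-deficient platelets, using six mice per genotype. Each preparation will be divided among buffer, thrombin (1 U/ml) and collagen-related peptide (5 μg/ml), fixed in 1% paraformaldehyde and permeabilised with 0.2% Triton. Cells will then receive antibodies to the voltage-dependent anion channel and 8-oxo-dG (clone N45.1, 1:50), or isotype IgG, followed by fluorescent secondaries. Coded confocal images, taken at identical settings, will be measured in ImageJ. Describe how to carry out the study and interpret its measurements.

I picture a platelet leaving the mouse with a few mitochondria and no nucleus, so there is no nuclear DNA to swamp the signal. Rough handling could activate it before I add anything, so I would collect into acid-citrate-dextrose, wash gently with prostacyclin and rest it for about an hour, handling both genotypes together. Once the agonist arrives, it changes shape, secretes and raises oxidant production within minutes. I would stimulate dilute, unstirred suspensions for one fixed interval and fix immediately, limiting clumps that would look artificially bright.

The platelet also contains RNA, which can be oxidised. Could that supply my signal? N45.1 strongly prefers the deoxyribose form, so oxidised RNA would need to be in large excess, and within the mitochondrial region, to dominate. I think that is unlikely, and would verify it with RNase-treated and DNase-treated aliquots.

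N45.1 is a mouse antibody, so its secondary could also detect the platelet's own granule IgG, which falls on secretion. An isotype control for each genotype and treatment will reveal that background, while a subclass-specific secondary and mitochondrial masking should keep it manageable.

I would therefore run the study as planned, staining everything together and collecting unsaturated images. In ImageJ, I would draw masks from the anion channel image alone, measure mean 8-oxo-dG intensity within them and subtract the matched isotype background. With one value per mouse per treatment, I would test genotype, treatment and their interaction, retaining the pairing within mice. Higher signal in deficient platelets indicates relatively greater mitochondrial DNA oxidation. A difference in buffer indicates pre-existing damage, while a larger rise after an agonist indicates greater susceptibility to that stimulus. The intensities do not give absolute lesion counts, or distinguish incorporation of oxidised nucleotides from direct oxidation of DNA.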